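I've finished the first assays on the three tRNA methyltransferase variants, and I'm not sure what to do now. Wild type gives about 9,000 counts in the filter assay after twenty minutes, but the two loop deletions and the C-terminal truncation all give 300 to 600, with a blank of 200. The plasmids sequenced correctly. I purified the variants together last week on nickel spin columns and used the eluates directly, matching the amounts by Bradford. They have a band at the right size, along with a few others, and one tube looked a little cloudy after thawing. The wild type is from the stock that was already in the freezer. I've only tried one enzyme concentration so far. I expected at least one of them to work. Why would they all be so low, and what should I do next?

My best bet is the preps. All three variants shared a purification that the wild type didn't, so you can't yet blame the mutations.

Unexchanged eluate is the first suspect, since imidazole and high salt can inhibit the assay. Next is too little soluble enzyme, because Bradford counts the contaminants and the cloudiness suggests aggregation. Those extra bands could also mean RNase is destroying your substrate. Finally, the deletions may really disrupt folding or tRNA binding.

Today, assay wild type alone, with a matching volume of elution buffer, and with each variant eluate. Inhibition by buffer means you need to desalt. Inhibition only by eluates suggests RNase, which you can check by running the incubated tRNA on a urea gel. Also spin the variants at top speed for ten minutes and check on a gel how much stays soluble.

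Then purify all three again alongside fresh wild type. Wash with 20 to 40 mM imidazole, desalt straight into the old stock's buffer, match amounts by band intensity, and assay before freezing. Try one, three and ten times your current concentration at 5, 20 and 60 minutes, with matching blanks.

If fresh wild type is also poor, return to the method used for the old stock. If it works and soluble variants stay low, the defects are probably real, and I'd test folding and tRNA binding next. Before crediting a whole loop at that stage, try restoring any conserved arginine or lysine removed at its edges, since one lost substrate contact can cripple activity even when binding looks normal.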